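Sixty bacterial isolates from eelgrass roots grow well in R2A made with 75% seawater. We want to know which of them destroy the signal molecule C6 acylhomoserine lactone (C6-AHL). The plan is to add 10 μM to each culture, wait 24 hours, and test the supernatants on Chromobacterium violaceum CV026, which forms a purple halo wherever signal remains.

A halo reflects the combined effects of cells and liquid. Seawater R2A alone can abolish the response, so every isolate could appear to degrade AHL. To attribute loss to cells, you must therefore replace the liquid.

Grow the isolates in R2A, pellet 0.5 mL, remove all medium, and resuspend in 0.5 mL of phosphate-buffered saline (PBS) containing 10 μM C6-AHL. Shake at 30°C for up to 24 hours, then test the supernatants. Count a lost halo only if the pH is below 7.5 and identically incubated cell-free PBS with AHL gives clear purple.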